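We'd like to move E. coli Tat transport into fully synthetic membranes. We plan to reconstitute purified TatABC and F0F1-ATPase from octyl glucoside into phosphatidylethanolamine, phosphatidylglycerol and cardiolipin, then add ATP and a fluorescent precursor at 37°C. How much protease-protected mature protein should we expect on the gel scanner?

A fully defined system contains only what you thought to include, whereas recognition often draws on contacts from the larger assembly. Some HIV antibodies, for instance, act on the virus yet are poorly captured by its isolated envelope subunit, possibly because they prefer the complete structure.

Your isolated piece is TatABC, and the absent neighbour is MPIase, a glycolipid that seems to recruit precursors. With E. coli polar lipids, its absence essentially abolishes transport. I would expect the same of your blend, and you might wrongly blame the dye.

Test this by fusing in MPIase/dioleoylglycerol liposomes, aiming at 5% of each relative to final phospholipid, alongside a dioleoylglycerol-only batch. Any transport will probably be modest. Look for it in the protected precursor band, since your mixture has no peptidase to produce mature protein.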